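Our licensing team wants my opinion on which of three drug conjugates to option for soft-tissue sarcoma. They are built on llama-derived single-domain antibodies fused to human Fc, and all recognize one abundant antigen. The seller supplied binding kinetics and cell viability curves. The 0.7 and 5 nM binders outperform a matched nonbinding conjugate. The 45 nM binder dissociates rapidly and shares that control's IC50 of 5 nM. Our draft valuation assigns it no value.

I can't support that write-off yet. Taking the control IC50 as C, occupancy is C/(C + Kd) = 5/50, or 10%, leaving avidity aside. Pinocytosis or free drug could be killing the cultures while this binder is mostly unbound. In animals it could outperform both others by escaping capture near vessels and clearing more slowly through antigen.

I'll recommend keeping rights to every construct that shows internalization, sound conjugate quality and specific cell binding as a conjugate, tested far above Kd.

Our final choice should depend on a xenograft comparison that includes the nonbinding conjugate, with molar dose and drug loading matched. I'll specify roughly threefold dose cuts until efficacy differs, with regrowth tracked for six to seven weeks. A brief high-dose experiment could conceal the difference we are paying for. I'll also request tumor staining for human Fc at 24–72 hours and plasma measurements through at least day 21.

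We should buy sustained low-dose control with acceptable tolerability. Precedent is sparse and may not transfer to this smaller format, so we need that direct test.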